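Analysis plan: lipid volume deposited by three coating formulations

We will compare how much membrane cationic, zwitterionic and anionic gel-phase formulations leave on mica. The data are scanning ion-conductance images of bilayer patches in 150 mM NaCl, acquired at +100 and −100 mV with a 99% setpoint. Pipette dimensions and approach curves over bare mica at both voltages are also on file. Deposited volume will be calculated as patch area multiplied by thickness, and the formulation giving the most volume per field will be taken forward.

Thickness will be established separately for each formulation before any ranking. We will not average polarities, because pipette standoff is largest near zero charge and declines for both signs. Averaging could inflate zwitterionic volumes by more than half while understating anionic ones, changing the winner.

Where layers stack, we will use the step between identically charged layers. Elsewhere, we will proceed as follows.

1. We will obtain Δh = h(−100) − h(+100) from levelled, aligned images and calculate σ_lipid − σ_mica ≈ 5.8 Δh, in mC/m² for Δh in nm.
2. We will compute standoff d(σ, V) over ±50 mC/m² with a Poisson–Nernst–Planck model of each pipette.
3. We will fit σ_mica to the standoff difference in the stored approach curves, which also fixes σ_lipid.
4. We will multiply patch area by t = h(V) − d(σ_lipid, V) + d(σ_mica, V).

Because this correction has limited validation, atomic force microscopy at about 100 pN will check each formulation. We will report raw heights, propagate roughly 1 nm of thickness uncertainty, and leave closer rankings unresolved.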